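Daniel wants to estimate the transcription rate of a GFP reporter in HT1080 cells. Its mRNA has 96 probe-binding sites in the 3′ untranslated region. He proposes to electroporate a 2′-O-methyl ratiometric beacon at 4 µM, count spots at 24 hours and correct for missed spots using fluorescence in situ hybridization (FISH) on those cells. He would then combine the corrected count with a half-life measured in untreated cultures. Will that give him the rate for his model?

The usual calculation is production rate = transcripts per cell × ln 2 / half-life, and its flaw here is that the count and half-life would describe different cell states. The formula assumes a steady level, with negligible dilution by growth. In this HT1080 reporter, 1.6–4.8 µM beacon raises mRNA and protein at 24 hours. Daniel would pair a raised count with an untreated half-life and overestimate the normal rate by the same factor as the count.

His FISH correction cannot rescue this. It restores transcripts that the beacon missed, including any extra ones present because of loading.

He should electroporate 0.4–0.8 µM, which detects equally well without noticeably altering 24-hour expression, and count between 30 minutes and 5 hours. He still needs a detection correction at his chosen time, because at 0.8 µM about a quarter of this reporter's FISH spots go unmatched at 5 hours. Whether early counts at 4 µM are also inflated is unresolved, so changing only the time is insufficient.

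My recommendation is to load 0.8 µM, count at 3 hours and put that corrected number into the formula.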